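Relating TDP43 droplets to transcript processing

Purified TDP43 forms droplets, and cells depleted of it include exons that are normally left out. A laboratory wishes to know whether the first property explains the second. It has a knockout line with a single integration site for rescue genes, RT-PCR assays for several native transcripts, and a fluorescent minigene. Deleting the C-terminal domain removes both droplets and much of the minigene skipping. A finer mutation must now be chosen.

The appropriate mutation converts each phenylalanine in the disordered C-terminal segments to serine and leaves the helix, tyrosine and tryptophans untouched. It abolishes condensation under most conditions at little cost to splicing.

Stripping out all aromatics around the helix may look more thorough, but it cannot answer the question. The pair of tryptophans flanking the helix contributes to exon skipping, and protein lacking them still forms droplets. Their loss thus produces a defect easily mistaken for a need to condense. A separate tryptophan mutant makes this distinction visible. In general, use the narrowest substitution that stops condensation.

Validate the constructs by imaging at equal nuclear concentrations and by testing purified full-length protein in the presence and absence of RNA. Normalize the minigene's skipping signal to its constitutive signal, then compare cells of similar TDP43 abundance against wild-type, domain-deletion and RNA-binding-deletion references. Assay native transcripts at near-normal expression too, because they can tolerate mutations that cripple a reporter.

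Rescue without droplets argues against a requirement in these cells. Neurons would need their own test.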